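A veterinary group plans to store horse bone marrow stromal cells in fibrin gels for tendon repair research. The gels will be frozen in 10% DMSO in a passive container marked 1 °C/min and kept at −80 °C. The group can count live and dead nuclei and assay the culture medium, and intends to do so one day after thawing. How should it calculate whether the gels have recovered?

Log the container's cooling, and extend the measurements to 96 hours. In some stem cell hydrogels, equal next-day viability conceals lower secretion and more death later in samples from faster containers, though speed may not be responsible. That is reason to check these gels.

A medium-filled vial in the loaded container falls 30 degrees between −10 and −40 °C. If this takes t minutes, the rate is 30/t °C/min, so the rating predicts t ≈ 30. Real containers can differ about threefold in cooling time. If repeated runs give much less than 30, divide one batch between this container and a slower one.

A stain finds D dead nuclei among N, in imaged volume v. The dead fraction D/N describes only that moment. Density N/v rises if the gel shrinks, so use gel volume V to obtain cell number, NV/v. Neither describes secretion, which is a released factor's concentration times the medium volume.

Calculate all three at 24 and 96 hours, with unfrozen gels from the same batch. Choose the container that best keeps D/N stable while cell number and secretion rise.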